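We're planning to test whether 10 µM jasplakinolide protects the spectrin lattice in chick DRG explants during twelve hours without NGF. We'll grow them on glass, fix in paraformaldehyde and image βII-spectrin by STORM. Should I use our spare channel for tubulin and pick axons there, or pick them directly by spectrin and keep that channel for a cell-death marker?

Consider what your second option requires: an object must still carry the molecule under test before you will measure it. Anything that loses the molecule drops out, and the remainder looks reassuringly normal. People sorting the brain's immune cells face this when the cells develop without the actin regulator Arp2/3. Some lose much of their usual identifying protein, nobody knows why, so standard selection can exclude the most changed cells.

Your excluded objects would be stretches of axon without spectrin, and you would credit the drug with too much protection. In mouse DRG cultures, 10 µM jasplakinolide preserves periodicity in most regions while depleting spectrin from some. NGF withdrawal, in contrast, disorders it without lowering coverage. The mechanism is unknown, so in chick this is only a suspicion.

Use tubulin, and include drug and vehicle with and without NGF. Measure the proportion of tubulin centerline that carries spectrin, separately from periodicity. If chick behaves like mouse, drug-only axons should show lower coverage, with continuous, focused tubulin across the gaps. Sample distally, since healthy mouse axons appear poorly periodic near the cell bodies, and confirm a suitable zone in your own untreated explants.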